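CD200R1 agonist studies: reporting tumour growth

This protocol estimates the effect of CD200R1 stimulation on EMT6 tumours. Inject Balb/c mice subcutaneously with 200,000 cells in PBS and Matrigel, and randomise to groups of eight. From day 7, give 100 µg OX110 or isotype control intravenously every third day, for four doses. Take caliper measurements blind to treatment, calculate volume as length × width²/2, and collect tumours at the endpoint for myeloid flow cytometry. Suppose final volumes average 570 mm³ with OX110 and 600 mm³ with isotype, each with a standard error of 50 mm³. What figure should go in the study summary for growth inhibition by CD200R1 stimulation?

I start with the arithmetic: 1 − 570/600 gives 5%. The 30 mm³ difference has a standard error of about 71 mm³, so its 95% interval runs from roughly −120 to +180 mm³.

Could OX110 also engage the activating receptor CD200RLc and cancel a real effect? Cross-reactivity within this family is credible. But to hide substantial inhibition, that receptor would need to be present on the relevant cells, be triggered effectively and push tumour growth the other way by a nearly matching amount. CD200R1 is broadly expressed on myeloid cells, OX110 is an established agonist for it, and nothing here suggests such a balance. I find little effect on growth the likelier explanation, although I would name the antibody in the summary.

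I would report about 5% growth inhibition with OX110 versus isotype, not statistically significant (approximate 95% interval −20% to +30%, p about 0.7, eight mice per group). I would describe this as no detectable effect of CD200R1 agonist treatment on EMT6 growth under this regimen, with a modest effect in either direction still possible.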